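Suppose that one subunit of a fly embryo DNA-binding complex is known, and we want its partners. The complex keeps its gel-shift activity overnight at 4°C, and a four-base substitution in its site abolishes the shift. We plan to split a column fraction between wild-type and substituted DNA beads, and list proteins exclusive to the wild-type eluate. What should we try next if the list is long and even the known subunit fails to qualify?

The natural fear is that the complex falls apart during handling, but its overnight stability makes that unlikely in a short, cold purification. More relevant is that a scarce molecule meets a large surface in mixed company. Surfaces bind weakly at countless places, and so collect both the wrong molecules and the right one for the wrong reason. Chemists see this when DNA-coated beads intended for lead are loaded in dilute buffer: other metals stay behind, and lead sticks even to control DNA.

In our fraction, nonspecific DNA binders are the other metals, and they lengthen the list. The complex is the lead, and the portion held by substituted beads disqualifies its subunits. We might pursue contaminants while throwing the partners away.

The next attempt should therefore replace the single parallel pull-down with a crossed one. Prepare two portions of each bead type with equal DNA loading. Give half the fraction an hour in the cold on substituted beads, and move its supernatant to fresh wild-type beads. Give the control half the reverse order. Each loses sticky proteins in the first round, and the control also loses the complex.

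Verify that depletion by gel shift, since the method has been tried on only one factor. If it is poor, add beads or repeat the first round in both halves. Finally, salt-elute the second beads and rank proteins by spectral counts and distinct peptides, looking for partners near the known subunit.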